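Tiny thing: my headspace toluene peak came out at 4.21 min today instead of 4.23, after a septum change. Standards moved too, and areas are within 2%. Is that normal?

Yes, that's normal. A shift of 0.02 min is about a second, or 0.5% of the retention time. A fresh septum can seal slightly differently and nudge the carrier flow, and with manual injection the timing of the start button alone can account for that much. Your standards moved with the samples, so the identification holds, and areas within 2% are good repeatability for headspace work.

You can use today's data as they are, with no extra recalibration. There are just two bits of housekeeping:

1. Check that 4.21 min sits comfortably inside the software's identification window, and recentre it on today's standards if it is near the edge. About 0.05 to 0.1 min either side is usually sensible when nothing else elutes nearby.

2. Note the septum change and the new retention time in the instrument log, so the small step is explained when you look back over the series.

I would only investigate if the time kept drifting from one injection to the next, or if check standard areas began falling outside your usual tolerance. The first thing to try then would be a leak check at the septum nut. Resist tightening it for good measure, because an overtightened septum cores more easily and fails sooner.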